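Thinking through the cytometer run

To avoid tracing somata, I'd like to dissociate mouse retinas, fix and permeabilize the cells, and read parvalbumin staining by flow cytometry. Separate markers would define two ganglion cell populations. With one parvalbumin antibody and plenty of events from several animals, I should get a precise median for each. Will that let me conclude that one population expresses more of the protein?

Ordinarily I'd just compare medians, but extra events can't remove a stain's bias toward one cell type. In fixed retina, parvalbumin stains can agree about positivity and still disagree about which ganglion cells are bright. That is known from imaging, and since a cytometer also reads antibody fluorescence, I need to check for it.

I'll use cells from mice lacking reporters and add an independent parvalbumin antibody to the same tube, on a well-separated fluorophore. A second tube gets the opposite pairing. Gates will come from the other markers, with all signals on scale. For each stain, I'll subtract each population's background and take the ratio of their medians.

Concordant ratios would back the expression claim. Discordance following the fluorophore would direct me to detection. If it follows the antibody, I'll titrate both and test each singly, then turn to mass spectrometry of sorted cells if needed.

I'm adding both tubes to the run, and anything unconfirmed gets written up as labeling intensity for that antibody, fluorophore and detector.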